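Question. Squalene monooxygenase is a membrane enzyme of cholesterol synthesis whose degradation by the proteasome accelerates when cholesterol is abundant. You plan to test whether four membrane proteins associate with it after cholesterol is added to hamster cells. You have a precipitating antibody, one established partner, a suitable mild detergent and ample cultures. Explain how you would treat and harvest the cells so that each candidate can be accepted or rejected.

Model answer. The stimulus destroys the thing to be collected, which makes it tempting to stabilize it in all the cultures. But living systems respond to measuring procedures as well as to intended treatments. Light pulses used to assess photosynthesis, if too frequent, seem able to impair chilled plants, and the impairment is then blamed on the cold.

Here the procedure would be proteasome inhibition, and binding lost through it would be blamed on the candidate. HMG CoA reductase, in the same pathway, gives grounds for concern. Although the evidence is scant, MG-132 leaves it with less bound UBIAD1 even while preserving the enzyme and increasing bound Insig-1. Products of the stabilized enzyme may be responsible, so another enzyme under feedback control is a reasonable suspect, though an unproven one.

I would therefore rely on a short stimulus without inhibitor, since with the drug even an excellent positive control could conceal a false negative. I would sample at intervals after adding cholesterol, blot for bait and partners, and choose an early time with clear binding. I would then compare cholesterol with vehicle, include control IgG on cholesterol-treated lysate, and scale up the cultures to offset bait loss. Partner signals would be background-subtracted and divided by bait. Inhibitor could be added as a parallel pair of arms, but I would reject a candidate only if it also failed without it.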